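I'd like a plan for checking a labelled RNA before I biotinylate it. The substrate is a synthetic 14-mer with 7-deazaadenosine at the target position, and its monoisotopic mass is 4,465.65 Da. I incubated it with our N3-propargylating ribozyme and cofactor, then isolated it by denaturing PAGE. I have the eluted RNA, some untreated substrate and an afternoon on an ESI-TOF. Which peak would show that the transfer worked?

Most people would add 38.02 Da to the substrate and look for that peak, and here that is correct. Your target is **4,503.67 Da**.

A different expectation is needed when the N3-propargyl group sits on ordinary adenosine. That adduct takes up water to give a ring-opened formamide at +56 Da, then deformylates, ending at +28 Da after denaturing PAGE. Your target residue is 7-deazaadenosine, whose propargylated form stays at +38 Da, so no correction for the gel applies.

1. Confirm that 4,465.65 was calculated with the deaza residue included. Replacing a ring nitrogen with CH makes the strand about 1 Da lighter than its natural counterpart.

2. Desalt both samples thoroughly. A potassium adduct adds 37.96 Da and can pass for a propargyl group at modest resolution.

3. Run the untreated substrate first. This checks the calibration and the starting mass, and shows how much salt adduct remains.

4. Run the eluted RNA with identical settings. Deconvolute over several charge states and compare monoisotopic values with each other. In negative mode, the triply charged product should appear near m/z 1,500.22.

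5. Accept a peak at 4,503.67, within your usual tolerance and absent from the control, as singly propargylated RNA. Signal at 4,465.65 is unreacted substrate, which may well have come from the same gel slice. Their intensity ratio gives a rough estimate of the labelled fraction, though intact mass alone does not locate the label.

6. React a small portion with biotin azide under copper catalysis, treating the unmodified substrate in parallel. Run both on a gel. A slower band found only in the ribozyme-treated sample confirms a usable alkyne.

If the mass matches and the band shifts, biotinylate the rest of the batch.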